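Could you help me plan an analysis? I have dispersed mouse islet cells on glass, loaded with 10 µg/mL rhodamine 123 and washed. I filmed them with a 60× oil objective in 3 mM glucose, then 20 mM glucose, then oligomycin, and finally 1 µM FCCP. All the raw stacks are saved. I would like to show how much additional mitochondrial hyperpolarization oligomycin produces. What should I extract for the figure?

Most people would average each cell and call any drop hyperpolarization, but that assumes mitochondrial brightness stays fixed. Oligomycin can reduce it independently of potential, and mitochondria so dominate the image that dimming them by 5% can imitate halving cytosolic dye. This is known in insulinoma lines, so you will need to check your primary cells as follows.

1. Apply a spatial high-pass filter that preserves mitochondria and removes the diffuse glow.
2. Collapse each filtered stack into a maximum projection, revealing everywhere mitochondria have been. Draw nuclear regions clear of those tracks.
3. Transfer the regions to the unfiltered stack, subtract background, and divide by the 3 mM glucose baseline. This is your cytosolic readout, and FCCP should raise it.
4. Show nuclear, filtered mitochondrial and whole-cell curves together.

Claim extra hyperpolarization only if the nuclear curve falls after oligomycin. If only the other curves fall, that points to the artifact, however repeatable it is. A flat nucleus is still compatible with ATP synthesis. Your figure will be semiquantitative, so use calibrated, nonquenching TMRM with a plasma membrane indicator for millivolts.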